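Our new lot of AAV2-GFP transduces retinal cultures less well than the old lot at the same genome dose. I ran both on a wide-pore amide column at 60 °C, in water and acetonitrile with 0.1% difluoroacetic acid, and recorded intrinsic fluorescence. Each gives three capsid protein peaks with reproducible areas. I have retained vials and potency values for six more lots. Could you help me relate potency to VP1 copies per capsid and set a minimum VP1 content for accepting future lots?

First remeasure the lots with the column near 25 °C. Heat weakens retention in amide-HILIC and merges VP1 with VP2, so some VP1 signal is counted as VP2. At 60 °C, the apparent VP1:VP2 ratio can fall by about half and the ranking can flip, despite three reproducible peaks. Your acceptance limit would inherit that error.

On a 2.1 × 150 mm column, load at 85% acetonitrile, then run 64.5% to 58.5% over 21 minutes at 0.1 mL/min, allowing for later elution. The order is VP3, VP1, VP2. Calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), where A is area and W is tryptophan count.

Evidence for this temperature is limited, so check resolution, recovery and carryover on one lot at 25, 45 and 60 °C. Cross-check by intact mass spectrometry.

Only then plot potency against VP1, and set a limit if the relationship supports one. Treat that limit as specific to this assay. If overlap persists without an independent check, report VP1 plus VP2 and postpone the limit.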